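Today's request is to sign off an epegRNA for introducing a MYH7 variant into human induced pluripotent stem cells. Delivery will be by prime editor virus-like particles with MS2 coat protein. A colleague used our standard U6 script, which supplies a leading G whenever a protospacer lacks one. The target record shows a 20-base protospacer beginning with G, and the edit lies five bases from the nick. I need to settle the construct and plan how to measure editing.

With particles, the thing I watch for is a spacer lengthened to 21 nucleotides by an added G. That overhang probably hampers loading of an already scarce guide, and with such a brief dose it can reduce editing severalfold at some sites. This protospacer has its own G, though, so the script adds nothing. U6 gets its preferred start and the spacer stays at 20. The standard design is right, and I have no reason to make alternative spacers.

I will go ahead in the normal way.

1. I will approve the 20 bases immediately upstream of the PAM unchanged. During routine sequence verification, I will confirm that the promoter junction matches the design, with no additional base.
2. I will look for silent substitutions close to the variant that could help it avoid mismatch repair, and encode them if the project allows.
3. Since these particles recruit RNA through MS2 coat protein, I will use the scaffold with one hairpin in stem-loop 2. Additional hairpins could work against us.
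4. I will produce and concentrate a batch, then estimate particle number by capsid ELISA.
5. I will treat replicate wells over a range of doses, keep untreated wells for background, and extract DNA at about 72 hours.
6. From the amplicon data, I will count reads that are correctly edited and free of indels, and divide by everything that aligns. The dose curve will tell me how much material to use before picking clones.

If editing is weak, I will pretransfect separate wells with guide plasmid or editor plasmid and add particles the next day. A rescue from guide alone would tell me that guide is limiting. I would then check packaged guide by RT-qPCR across the spacer and 3′ extension, relative to particle number. For now, the spacer can be ordered as it stands.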